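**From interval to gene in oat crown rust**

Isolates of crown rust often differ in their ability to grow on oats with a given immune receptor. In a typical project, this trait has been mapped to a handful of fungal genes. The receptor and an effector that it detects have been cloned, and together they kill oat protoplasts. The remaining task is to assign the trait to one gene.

Genetic maps reveal only what varies. The detected effector may be conserved elsewhere while the interval encodes its suppressor, which simple receptor and candidate pairings cannot expose. The initial screen should therefore test each allele with the receptor, both with and without a fixed dose of effector. Calculate rescue as (S − D)/(B − D), where B is viability with receptor alone, D with effector added, and S with all three. Rescue specific to the colonising allele, with baseline unchanged, supports suppression. Because overexpression can mislead, confirm that alleles predict isolate phenotypes.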